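When you design a rescue transgene for a gene with a variant mapped just outside it, the DNA that rescues can extend far beyond the mapped interval. In C. elegans, a social behavior variant affecting exp-1 maps a few kilobases downstream, inside the neighboring gene abts-3. Two co-injected fosmids spanning 70 kb, with 26 kb upstream and 40 kb downstream of exp-1, rescue aggregation and bordering in an exp-1 deletion mutant. Neither fosmid alone rescues effectively, and a compact GFP-tagged construct lacking the mapped interval also fails. Stopping at the usual short fragment or single clone could lead you to reject the right gene.

One possible explanation is that exp-1 needs additional distant regulatory elements. Mapping can miss such elements because it locates only sequences that differ between strains. Another possibility is that the larger genomic context prevents silencing. However, the pair also brings twice as much fosmid DNA as either clone alone, along with additional neighboring genes, so its success belongs to the whole mixture.

For exp-1, copy the working mixture before varying its parts. Co-inject WRM0620bF02 and WRM066cE09 at 10 ng/µL each, with Pelt-2::GFP at 4.5 ng/µL. Expect effective, consistent rescue of both behaviors.

At another locus where you suspect long-range regulation, test a single fosmid holding the untagged gene and mapped interval alongside a wider overlapping pair. Match target gene dose, total DNA and marker, and score the phenotype you mapped in at least three independent lines per mixture. If the single fosmid rescues, the wider span is unnecessary. If only the pair rescues under matched conditions, its extra sequence matters, whether as regulatory elements, context or other genes. Check that disrupting the target gene in the pair abolishes rescue before trimming the ends. If neither rescues, the result is inconclusive, so judge the gene by independent alleles and complementation, which do not depend on transgene size.

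This pattern holds for exp-1 social behavior with extrachromosomal arrays. The 70 kb span is sufficient there, but do not treat it as a minimum or assume that both long flanks are required. Don't assume that it carries over to other loci or single-copy insertions, or that a variant outside the gene predicts failure of a single fosmid.

Short transgenes rescue most C. elegans mutants and remain the ordinary starting point. If a compact construct rescues your phenotype, keep it. If it fails while the genetics points to your gene, compare a single clone with a wider pair at matched dose before abandoning the candidate.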